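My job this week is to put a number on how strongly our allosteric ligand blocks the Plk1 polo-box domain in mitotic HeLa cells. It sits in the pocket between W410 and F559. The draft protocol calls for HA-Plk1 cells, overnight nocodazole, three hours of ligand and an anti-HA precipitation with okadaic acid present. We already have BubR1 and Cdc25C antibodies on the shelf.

Those antibodies could flatter the ligand. BubR1 and probably Cdc25C rely on Cdk1 for their docking phosphates, and Cdk1 probably falters once Plk1 is inhibited. Roughly half their recovery could go that way, and I cannot count on the arrest or okadaic acid to prevent it.

I will order an antibody that sees phosphorylated PBIP1/CENP-U, a partner primed by Plk1. My measure, F, will be its background-corrected slow band per precipitated HA-Plk1, relative to vehicle, making apparent inhibition 1 − F.

I also need HA-Plk1 F559D cells, once I have verified that the purified mutant binds phosphopeptide and ignores our ligand. If the block is direct, F will fall on wild type and hold near 1 on F559D.

That mutant can go on priming PBIP1, so I must still track both PBIP1 forms in wild-type lysate. A fading slow form means cutting the three hours or the dose.

This rests on little evidence, and experience elsewhere is uneven. I will use our BubR1 antibody on the F559D samples to check for indirect loss myself.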